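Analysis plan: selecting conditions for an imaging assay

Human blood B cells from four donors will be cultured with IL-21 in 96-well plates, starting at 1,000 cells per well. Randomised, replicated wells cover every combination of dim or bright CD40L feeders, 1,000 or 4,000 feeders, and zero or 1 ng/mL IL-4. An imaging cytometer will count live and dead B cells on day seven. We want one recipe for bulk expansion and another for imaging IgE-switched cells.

We will first split the wells by IL-4 status, then compare feeders within each donor and density. Pooling would blur the expected pattern, in which IL-4 depresses survival and growth, most severely on bright feeders.

For bulk expansion, our default will be no IL-4. For IgE imaging, which needs it, our default will be 4,000 dim feeders, since adding feeders can raise yield while raising expression per feeder can lower it. Because dim and bright are relative labels, we will adopt these defaults only if our live counts, viability and IgE staining support them.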